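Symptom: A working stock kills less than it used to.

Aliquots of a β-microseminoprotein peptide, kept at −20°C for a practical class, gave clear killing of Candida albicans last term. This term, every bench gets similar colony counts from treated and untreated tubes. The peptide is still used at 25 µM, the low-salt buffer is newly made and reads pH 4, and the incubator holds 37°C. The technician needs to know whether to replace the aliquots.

The peptide may be intact but blocked, probably by trace calcium that stays bound even in new buffer. Premix it with equimolar EDTA, giving 25 µM each, and repeat the four-hour assay. Include EDTA alone, which can affect fungi, and known active peptide with EDTA. Percent killing equals 100 × (1 − mixture count / EDTA-only count). If killing returns, keep the aliquots and use them with EDTA. Otherwise, try 50 µM EDTA with a matched control before replacing them. Degraded peptide will not recover.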